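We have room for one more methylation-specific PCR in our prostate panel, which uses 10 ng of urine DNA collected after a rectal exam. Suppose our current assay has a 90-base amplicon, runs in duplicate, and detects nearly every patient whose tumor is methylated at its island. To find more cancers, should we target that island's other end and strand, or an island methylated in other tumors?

Best answer: With so little input, it is fair to ask whether two tests of one marker really duplicate each other. When they rely on different rare molecules, each can catch what the other drops. That is probably why urine assays on separate regions and strands often give a combined yield not far below independence, along with more false positives.

Such a gain requires patients who carry the marker and are being missed. You have almost none, since your assay already finds nearly all of them. The remaining cancers mostly lack methylation there, so treat a second assay on that island as largely redundant and give the slot to the other island.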